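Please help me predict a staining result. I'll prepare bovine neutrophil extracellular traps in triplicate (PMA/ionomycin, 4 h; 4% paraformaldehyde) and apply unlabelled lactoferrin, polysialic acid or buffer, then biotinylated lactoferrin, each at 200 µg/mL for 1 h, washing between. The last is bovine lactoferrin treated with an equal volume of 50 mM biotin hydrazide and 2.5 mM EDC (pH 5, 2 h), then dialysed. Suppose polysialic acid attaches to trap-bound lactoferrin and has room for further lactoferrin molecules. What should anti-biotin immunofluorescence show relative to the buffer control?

Your prediction depends on the labelled lactoferrin still recognising polysialic acid, so I first considered whether biotinylation would damage that site. Binding relies largely on lactoferrin's basic N-terminal region, whereas EDC and biotin hydrazide modify carboxyl groups. The important arginines and lysines should therefore be mostly spared, and the protein will remain cationic. The twentyfold excess of hydrazide over EDC at pH 5 also favours labelling over protein cross-linking. Losing enough binding to erase the effect is unlikely.

Polysialic acid could also compete with DNA for lactoferrin, stripping it from traps or holding the probe in solution. Here, however, fixation anchors the endogenous lactoferrin, and you wash away free polymer before adding the probe. Given your assumption that the retained chains have spare capacity, they should mainly provide additional docking sites.

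I would expect stronger anti-biotin fluorescence along the trap fibres after polysialic acid than after buffer, because the polymer bridges resident and biotinylated lactoferrin. The buffer control should show whatever direct binding the traps allow. Unlabelled lactoferrin should lower that signal by occupying free sites, although the decrease may be small if the traps are already nearly saturated with their own lactoferrin. Compare intensity per DNA-positive area, since the antibody reports only the added, labelled protein.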